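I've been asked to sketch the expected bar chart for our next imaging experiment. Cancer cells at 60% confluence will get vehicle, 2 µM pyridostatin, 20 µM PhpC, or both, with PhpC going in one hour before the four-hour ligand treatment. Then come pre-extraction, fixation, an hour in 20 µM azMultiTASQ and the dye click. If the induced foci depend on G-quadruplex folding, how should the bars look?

I'm about to predict a cellular readout from a compound's label. But "destabilizer" describes what it does to a folded molecule, while my count comes after hours of cellular response and several processing steps. The net effect could go either way, and it carries into every sample containing that compound.

So I can't deduce the PhpC bar. The known behaviour, on slender evidence, is that it lowers the signal with probes such as BG4 but can raise it with ours, for reasons unexplained. If I promise a combination bar below the pyridostatin bar, we may discard a successful experiment.

I'll draw PhpC alone above vehicle, tentatively at 1.5-fold for nuclei and 4.5-fold for cytoplasm, and present destabilization as a smaller step up from there. Pyridostatin should give roughly four times vehicle, while the combination might range from slightly below PhpC alone to about double it. I'll pair each ligand bar with its own background, and note under the sketch that the step must shrink both in fold change and in number of foci, across independent repeats.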